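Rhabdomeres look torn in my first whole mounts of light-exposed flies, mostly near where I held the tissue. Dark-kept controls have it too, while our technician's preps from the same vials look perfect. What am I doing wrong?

You are most likely tearing the retinas with your forceps. The damage sits where you hold them, appears without light exposure and is absent from your technician's preps, so the flies are fine. This is very common in first whole mounts, because even a slight squeeze or pull breaks the long, thin rhabdomeres.

Leave yourself a handle of surrounding head cuticle and grip only that. Remove the proboscis, bisect the head with a fresh blade and fix before the fine dissection, since unfixed retina is very soft. Follow your technician's timing, or start with 4% formaldehyde in PBS for 30 to 60 minutes at room temperature. Then, working under buffer on a silicone dish, ease away the brain and unwanted cuticle in small pieces. If something resists, cut it rather than pulling. Inspect your forceps under the microscope too, as tips that don't meet make you squeeze harder.

After that, avoid gripping the tissue at all. Keep the retinas in one well and change the solutions around them, always leaving them submerged. For transfers, use a cut P200 tip rinsed in buffer containing 0.1% Triton so they don't stick. Mount with spacers about as thick as the tissue, such as a No. 1 coverslip on each side, and don't press or slide the top coverslip.

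Practise on ten to twenty spare flies, using phalloidin alone for quick feedback, and ask the technician to watch you do a couple. If tearing persists, swap halfway, with each of you mounting retinas that the other dissected. Damage that follows your dissections points to grip or pulling, while damage that follows your slides points to transfer or compression.

Don't score degeneration in the torn preps, since tears can pass for missing rhabdomeres. You are ready to return to the experiment when your dark controls consistently show seven tidy rhabdomeres per ommatidium.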